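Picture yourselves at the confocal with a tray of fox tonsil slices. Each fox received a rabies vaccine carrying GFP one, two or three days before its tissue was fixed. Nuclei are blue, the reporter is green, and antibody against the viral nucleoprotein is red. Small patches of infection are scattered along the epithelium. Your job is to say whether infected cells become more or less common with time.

Which colour do you follow? On day 1 it hardly matters, because red and green mark the same cells. By days 2 and 3, however, nucleoprotein has piled up, and some brilliantly red cells have no detectable green. We think the protein sits in stable inclusions while soluble GFP disappears faster. Insist on green, even as confirmation of red, and you discard cells mainly from the end of your time course. You could draw a convincing recovery curve without a single cell having left.

So hunt for patches in red. Set your threshold with unvaccinated tissue and slices given only secondary antibody. Count each nucleated cell whose cytoplasm passes it, checking for inclusions so that you aren't counting debris. Divide by the whole volume you searched, including the blank stretches. Now turn on green, and write down which of those cells have it.

How many will lack it? We have only limited, descriptive evidence, so work out that proportion for each day yourselves. And remember that red can linger. Showing that a cell still makes virus takes separate evidence.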